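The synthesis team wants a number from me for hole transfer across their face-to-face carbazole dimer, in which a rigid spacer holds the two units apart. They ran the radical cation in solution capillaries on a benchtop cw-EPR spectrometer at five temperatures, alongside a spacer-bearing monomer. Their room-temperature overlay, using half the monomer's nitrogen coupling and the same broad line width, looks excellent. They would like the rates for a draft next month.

A quick report would wrongly treat that overlay as proof of fast-limit exchange and negligible protons. Averaging unresolved protons narrows lines, finite hopping broadens them, and the two may cancel. Nitrogen-only rate fits could then fail or run high.

I will book frozen-solution ENDOR and put the largest isotropic proton couplings into the exchange model with nitrogen. Before fitting any rate, I will refit and fix the monomer's residual width at each temperature, using that model with negligible exchange. The bias is inferred from theory, so I will check it by also fitting without protons.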